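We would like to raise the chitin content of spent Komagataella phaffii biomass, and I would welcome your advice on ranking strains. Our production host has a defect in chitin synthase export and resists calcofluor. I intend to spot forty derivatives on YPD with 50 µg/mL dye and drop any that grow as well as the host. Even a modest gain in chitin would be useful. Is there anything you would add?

Add a second medium before you drop anything. In export-blocked Saccharomyces cerevisiae, a partial return of chitin can look fully resistant on your proposed plate, while synthetic complete (SC) medium with 50 µg/mL calcofluor can expose it as partial inhibition. Your species may or may not behave that way, so treat SC as the first thing to try.

Make SC with one tenth of its final volume as 0.7 M KH2PO4, pH 7.0, so that the dye stays dissolved. Spot the derivatives on both media at 0, 50 and 100 µg/mL, with the host, wild type and, if you have one, a strain with a confirmed small chitin gain. Favor the lowest dose that distinguishes that strain from the host.

Be wary of hits seen only on YPD at 100 µg/mL. Limited evidence from S. cerevisiae suggests that these can have no extra chitin.

Because chitin is your product, measure it by alkali extraction, chitinase digestion and an N-acetylglucosamine assay. Include several apparent negatives to check the plates, and choose your strain on measured chitin.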